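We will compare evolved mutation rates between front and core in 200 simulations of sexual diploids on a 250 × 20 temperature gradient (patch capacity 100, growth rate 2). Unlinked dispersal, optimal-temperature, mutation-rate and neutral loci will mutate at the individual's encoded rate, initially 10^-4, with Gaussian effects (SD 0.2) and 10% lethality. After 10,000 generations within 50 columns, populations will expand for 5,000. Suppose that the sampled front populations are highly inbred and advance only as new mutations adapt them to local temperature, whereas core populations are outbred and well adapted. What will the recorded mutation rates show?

A mutation-rate allele is selected through the mutations it causes. In an outbred sexual population, an unlinked mutator separates from a beneficial mutation with a probability of one half each generation, so it gains little from that mutation's success. Inbreeding changes this. When both loci become homozygous and mates are close relatives, recombination mostly exchanges identical alleles, and the two remain associated. At the front, a lineage that acquires a suitable temperature optimum can colonise empty patches and carry its mutator along, with the advantage recurring at each step of the gradient. In the adapted core, new temperature mutations are mostly harmful and offer no such reward.

We should consider whether 10% lethality makes mutation so cheap that it creates the rise. With eight allele copies mutating at 10^-4, the lethal risk is roughly 0.008% per offspring, or 0.08% after a tenfold increase in rate. Even at 90% lethality, the latter would be only about 0.7%, which is small beside the gain from founding a population in empty habitat with a growth rate of 2. Greater lethality would reduce the supply of useful mutations, slow expansion and could limit how high the rate climbs. However, front and core share the same assumption, and a low cost supplies no advantage by itself. It affects the size of the contrast without explaining its direction.

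We therefore expect mutation rates at the front to rise above both their pre-expansion values and those in the core, where they should remain near the starting level or drift slowly downwards. Individual runs will vary because founder effects are strong, so we will compare paired front and core values across the 200 simulations, using the neutral locus as a reference for drift. A consistent excess at the front will be read as mutators hitchhiking with local adaptation under inbreeding.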